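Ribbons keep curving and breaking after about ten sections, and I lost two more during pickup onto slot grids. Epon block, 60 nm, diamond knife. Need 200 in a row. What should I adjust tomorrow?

Retrim the block first. A ribbon curves when the leading and trailing edges of the face aren't parallel, and it breaks when they're too rough to stick along their length. Cut both cleanly with a diamond trimming tool or fresh glass knife. Aim for a wide, short face, about 0.5 to 1 mm by 0.2 to 0.3 mm if the specimen allows, then align the lower edge parallel to the knife. Cut ten test sections. If they still curve, the face is taller on the outside of the curve, so correct that side.

If the ribbon is straight but still breaks, dab a little contact cement, thinned with xylene, on the leading and trailing sides of the block. Keep it off the face and let it dry fully. If breaks coincide with sections jumping or dragging, use an ionizer, shield the boat from drafts, and set the water to a flat silver reflection. Start at about 0.8 to 1 mm/s with the knife's specified clearance angle.

For pickup, divide the ribbon deliberately with two eyelashes into lengths of about 1.5 mm for a 2 mm slot. With a 0.25 mm face, that's six sections per grid, so have about 50 Formvar or Pioloform grids ready, with the films checked. A brief glow discharge helps them wet evenly. Submerge the grid at a steep angle, guide the end of the ribbon to the waterline on the film, and lift slowly.

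If you still lose sections, lower an uncoated slot grid over the ribbon, lift it in the drop held by the slot, and set it on a film-coated rack to dry. If SEM imaging would do, collecting on a silicon wafer avoids slot pickup entirely.

Rehearse on blank resin or expendable tissue before reaching your region. Once there, park ribbons in order in the boat and pause as little as possible, since restarts often give a thick or missed section.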